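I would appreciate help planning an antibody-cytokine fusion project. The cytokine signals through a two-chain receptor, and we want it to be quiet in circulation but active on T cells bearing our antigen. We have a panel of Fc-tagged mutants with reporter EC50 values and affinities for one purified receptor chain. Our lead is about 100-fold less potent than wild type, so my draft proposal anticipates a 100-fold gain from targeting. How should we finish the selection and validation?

Quoting that gain now could promise 100-fold rescue from a molecule that delivers almost none. Your lead may still attach to cells through the other receptor chain. An antibody can replace lost attachment, but it is unlikely to repair a later signaling defect in a cytokine that is already tethered. Retained binding could also draw drug onto unintended cells. Neither of your assays distinguishes these cases.

1. Measure whole-cell binding before adding the targeting antibody, which would mask the differences. Stain cells expressing both chains with each mutant and wild type, detecting Fc by flow cytometry. Begin with 10 pM to 1 µM and adjust to saturate wild type. Subtract the signal from receptor-negative cells and verify the pattern on activated T cells.
2. Choose your lead again from those curves. Require greatly reduced cell binding together with signaling at high doses. Demote any weak mutant that binds normally, however poor its purified-chain affinity. This choice matters more than anything below.
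3. Prepare targeted and irrelevant-antibody fusions in the same format, and test them on antigen-positive and antigen-negative reporters. Dilutions must span the potencies of both wild type and the untargeted mutant. Put the measured value of EC50(control fusion) / EC50(targeted fusion) in your proposal.
4. Verify that this ratio is about one without antigen and drops with increasing free blocking antibody.
5. Combine equal numbers of dye-labeled antigen-positive and unlabeled antigen-knockout activated T cells. Stimulate for 30 minutes and stain the relevant phospho-STAT, which is STAT4 for IL-12. The targeted fusion should outperform the control only in the antigen-positive population.
6. Quantify antigen and receptors using saturating antibodies and calibration beads. Reporters can overexpress both, so compare their ratio with that on the T cells you intend to treat.

The support for this approach is narrow, coming from a few IL-12 constructs, and the mechanism is inferred. Step 3 will tell you whether your cytokine follows it.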